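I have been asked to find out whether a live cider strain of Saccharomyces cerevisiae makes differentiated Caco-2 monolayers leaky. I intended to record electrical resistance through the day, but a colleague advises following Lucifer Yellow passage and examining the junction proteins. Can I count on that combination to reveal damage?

Yes. Together they expose damage from high-dose Candida albicans that resistance misses, since live yeast, harmless or otherwise, raise resistance for about six hours. Dye passage distinguishes that damaging exposure from harmless S. cerevisiae, but a clear leak takes around seven hours, so an earlier negative settles nothing. Junction staining covers that delay. I will add 1 mg/mL Lucifer Yellow apically, compare the gain in basal fluorescence with yeast-free controls for eight hours, and fix spare inserts at two hours to look for gaps in ZO-1.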